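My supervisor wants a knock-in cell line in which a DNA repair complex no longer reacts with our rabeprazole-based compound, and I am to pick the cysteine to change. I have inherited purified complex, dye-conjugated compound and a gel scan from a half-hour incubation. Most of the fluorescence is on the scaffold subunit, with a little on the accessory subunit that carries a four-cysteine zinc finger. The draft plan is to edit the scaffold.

Months of editing depend on whether that scan shows the first site of reaction. It may not. The compound makes a disulfide, and half an hour gives scaffold thiols time to take it from the finger. I could end up deleting a mere recipient while the real reaction carries on.

Capping thiols at the end would only preserve the rearranged pattern. What matters most is having N-ethylmaleimide (NEM) in the tube before the compound arrives, then keeping the exposure brief. Zinc should guard its own cysteines against most of the NEM without stopping conjugation. Here is my order of work.

1. I'll thaw the complex on ice and bring it to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, making sure no reductant or chelator carries over.
2. I'll treat 10 µL with 10 µL of newly made 40 mM NEM in that buffer for 10 minutes at room temperature. Longer treatment puts the finger at risk.
3. I'll pipette in 10 µL of 3 µM compound with no cleanup, so about 13 mM NEM remains to catch ligands released when zinc departs.
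4. At 2.5 minutes I'll add non-reducing sample buffer and run the gel.
5. Since experience with this approach amounts to qualitative work on one complex, I'll repeat at 0, 1, 10 and 50 mM NEM and settle on the lowest level with crisp, selective labelling.
6. I'll confirm that the signal disappears with the inactive thioether analogue, and with reduction after labelling.
7. If the accessory subunit keeps the dye, I'll mutate several of its zinc ligands separately in recombinant protein, because one could be dispensable.

The edit should be a substitution that removes labelling under these conditions, and I'll check that the mutant still assembles. If NEM wipes out every band, the finger may be easily alkylated or the target may be a free cysteine. Pretreatment would then be unsuitable, and the guide RNA order would have to wait.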